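How many negative results does it take to prove something absent? Screen Yersinia enterocolitica genomes with a standard virulence database, and you can miss the gene ail in every carrier while finding other genes normally. The stored version is probably too divergent to match. More genomes just bring more misses.

Or blot vesicles from mouse B cells grown with interleukin-4 alone. For unknown reasons, the marker CD81 is not reliably detected, although CD9 is. Insist on CD81 and you may discard good preparations week after week. These cases share a pattern: the test suits only some versions of its target.

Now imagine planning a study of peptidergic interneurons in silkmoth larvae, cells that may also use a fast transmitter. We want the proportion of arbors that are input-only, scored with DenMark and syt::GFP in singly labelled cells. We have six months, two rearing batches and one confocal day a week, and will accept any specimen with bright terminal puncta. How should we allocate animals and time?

Our proportion is built from one detector's negatives, and if it overlooks a class of target, every replicate inherits the error. Think of syt::GFP as the database entry or the CD81 antibody. In Drosophila CCAP neurons, it probably labels mostly dense-core peptide vesicles and can miss clear-vesicle synapses. Should that hold in silkmoths, we would obtain a precise overestimate of input-only arbors. Bright terminals, like those other bacterial genes, would show only that something else is detectable.

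So schedule a pilot before committing the second batch. Use the first to compare syt::GFP with nsyb::GFP, staining for peptide in both, and allow time to obtain that reporter. Look for DenMark-rich branches with nsyb::GFP but little peptide or syt::GFP. Reserve serial-section immunogold electron microscopy for those regions, where true outputs should show clustered clear vesicles or dense bars opposite postsynaptic thickenings. Then set the main sample size, counting an arbor as probably input-only when both vesicle reporters are negative.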